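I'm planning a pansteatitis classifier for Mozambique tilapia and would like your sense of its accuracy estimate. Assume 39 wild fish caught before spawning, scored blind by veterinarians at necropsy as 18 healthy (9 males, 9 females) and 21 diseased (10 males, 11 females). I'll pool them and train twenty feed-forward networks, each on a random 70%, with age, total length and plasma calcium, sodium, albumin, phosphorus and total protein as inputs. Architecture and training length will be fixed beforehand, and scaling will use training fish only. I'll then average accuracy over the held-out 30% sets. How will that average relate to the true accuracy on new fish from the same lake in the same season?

If your estimate proved badly optimistic, the step to suspect would be information reaching the model from held-out fish. Fixed architecture, fixed training length and training-only scaling close the usual routes. Choosing the seven inputs by screening these same 39 fish would reopen one, but nothing you describe suggests that.

Pooling sexes could mislead if sex stood in for disease, since size and calcium can differ between males and females, especially before spawning. However, 10 of 19 males and 11 of 20 females are diseased, so sex predicts almost nothing. Its extra variation might lower accuracy, but that cost would appear in held-out and new fish alike.

The remaining route to a wrong answer is an unrepresentative catch. Each test set contains about 12 fish, and all twenty splits reuse the same 39, so averaging cannot remove that sampling error.

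Your average should be an approximately unbiased estimate for networks trained on about 27 fish, and slightly pessimistic for a final network trained on all 39, for comparable fish from that lake and season. Allow roughly 10–15 percentage points either way, and don't calculate the uncertainty as though the twenty splits were independent.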